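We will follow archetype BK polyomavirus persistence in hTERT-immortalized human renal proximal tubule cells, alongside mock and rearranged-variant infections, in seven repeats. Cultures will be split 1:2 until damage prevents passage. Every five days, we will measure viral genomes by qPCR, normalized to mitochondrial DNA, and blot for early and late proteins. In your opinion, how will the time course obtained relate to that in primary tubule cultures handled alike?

My first question is whether immortalization supplies anything that archetype BK virus normally lacks. Its control region drives early expression weakly, so it makes little large T antigen and replicates poorly in cultured tubule cells, whereas rearranged variants grow readily. A line immortalized with SV40 T antigen would bypass that restriction. hTERT supplies no such helper protein and generally leaves p53 and Rb control largely functional. A particular line could differ in interferon response or differentiation, but it would take a large change to erase the contrast between the viruses, and the rearranged arm will reveal poor permissiveness.

Next I wonder about lifespan. Primary tubule cells eventually senesce, which changes both their support for replication and the dilution of viral genomes by passage. However, each 1:2 split costs only one doubling, so early-passage cells should allow several weeks of comparison. Beyond that, they may stop being passageable through age, which would also show in their mock cultures.

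I also consider the mitochondrial denominator, since copies per cell can change with senescence and injury. As a rough estimate, that could shift the ratio severalfold. It would matter for small differences or dying cultures, but productive replication changes viral load by orders of magnitude, and the protein blots provide a separate check.

I would expect broadly the same course in both cell types for as long as the primary cultures remain healthy. The rearranged variant should amplify quickly, express T antigen and VP1, and destroy cultures within roughly a few weeks. Archetype should initially persist at low levels with little detectable protein, and may later take off as rearranged genomes emerge, at different times in different repeats. Sequencing the control region at any rise would identify that. The hTERT line should be a fair model with a longer observation window, although exact timings need not match.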